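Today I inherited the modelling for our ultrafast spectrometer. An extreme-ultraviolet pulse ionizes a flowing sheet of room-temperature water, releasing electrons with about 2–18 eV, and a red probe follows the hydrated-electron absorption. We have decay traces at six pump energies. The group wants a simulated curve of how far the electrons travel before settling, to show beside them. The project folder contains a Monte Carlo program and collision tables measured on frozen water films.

The customary route is to take the film tables and scatter isotropically, but that preserves an electron's heading too long for the liquid. My distances could come out several times too large, and our whole range lies below 20 eV, where the error is worst. A scale factor tuned at one pump energy would not carry across all energies.

So I need elastic mean free paths derived from liquid-microjet work, together with the angular tables that belong to them. Each path becomes a cross section through σ = 1/(nλ), with 33.4 molecules per nm³. I'll draw polar angles with weight (dσ/dΩ)sin θ and azimuths uniformly, then confirm that σ(1 − ⟨cos θ⟩) returns the liquid momentum-transfer value. The films can still supply vibrational losses.

Experience elsewhere is uneven, so I must test this myself. One run below 2.5 eV goes against photoinjection distances. Another at 8–14 eV goes against the radiolysis separation, roughly 7–8 nm root-mean-square. Above a few hundred eV, continuous-slowing-down ranges give me a rough third check. A wrong model could pass any one alone.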